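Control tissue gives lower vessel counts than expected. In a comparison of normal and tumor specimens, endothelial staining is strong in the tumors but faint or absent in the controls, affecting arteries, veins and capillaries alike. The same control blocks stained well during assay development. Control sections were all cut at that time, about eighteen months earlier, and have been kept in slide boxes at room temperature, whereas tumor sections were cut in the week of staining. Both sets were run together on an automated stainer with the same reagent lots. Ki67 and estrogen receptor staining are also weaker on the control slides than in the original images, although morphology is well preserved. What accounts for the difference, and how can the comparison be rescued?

The control sections have most likely lost antigenicity during storage. Oxidation and humidity degrade epitopes in cut sections over weeks to months while leaving morphology intact. Weakening of three unrelated markers, in tissue that previously stained well, fits this closely. Because section age is confounded with tissue type, the current counts cannot be compared.

Antigens survive much better inside blocks, so recutting should rescue the study.

1. Confirm by staining an old and a fresh section from two or three control blocks in one run. Trim past the exposed block face first. Restored staining in the fresh sections establishes the cause.
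2. Recut both groups at the same thickness and stain within a week, with normal and tumor specimens balanced across runs.
3. Check that arteries and veins stain strongly as internal controls, then repeat all counts blind with the same settings.
4. If the blocks are exhausted, use replacement controls with comparable fixation, or adjacent normal tissue in the tumor blocks, noting that it may be influenced by the tumor.

Stronger retrieval or amplification may recover some signal on the old slides, but too unevenly for reliable counts, and lowering the threshold will not recover unstained vessels.

In future, cut sections as needed and record the date. Keep unavoidable spares sealed with desiccant at −20°C, and let them warm before opening.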